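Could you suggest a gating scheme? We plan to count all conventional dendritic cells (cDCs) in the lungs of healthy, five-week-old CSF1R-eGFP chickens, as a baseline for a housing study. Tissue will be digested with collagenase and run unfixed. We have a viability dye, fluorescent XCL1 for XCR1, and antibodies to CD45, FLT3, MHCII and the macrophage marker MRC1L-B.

Your birds come with a built-in label, and it will be tempting to let it decide which cells get counted. But an engineered label can miss members of its intended population, which then looks smaller than it is. Human neural cells grafted into mouse brain can turn off their fluorescent reporter as they become neurons. Recording only from glowing cells overlooks some, and possibly understates the graft's maturity.

For you, any non-green cDCs would drop out at an eGFP gate, and the baseline would be too low. This happens in the spleens of three-week-old birds of your line, where about one cDC in five is eGFP-negative or low despite an ordinary amount of surface CSF1R. Nobody knows why, and in lung it is only a suspicion.

To settle it, take all live, CD45-positive singlets and plot FLT3 against XCL1 binding. Set the XCR1 boundary with a control lacking only XCL1, and look for a distinct FLT3-high, XCR1-positive cluster. Because these gates come from spleen, confirm that the cluster is MHCII-high and MRC1L-B-negative. Count all of it, and only then record what proportion is green in each bird.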